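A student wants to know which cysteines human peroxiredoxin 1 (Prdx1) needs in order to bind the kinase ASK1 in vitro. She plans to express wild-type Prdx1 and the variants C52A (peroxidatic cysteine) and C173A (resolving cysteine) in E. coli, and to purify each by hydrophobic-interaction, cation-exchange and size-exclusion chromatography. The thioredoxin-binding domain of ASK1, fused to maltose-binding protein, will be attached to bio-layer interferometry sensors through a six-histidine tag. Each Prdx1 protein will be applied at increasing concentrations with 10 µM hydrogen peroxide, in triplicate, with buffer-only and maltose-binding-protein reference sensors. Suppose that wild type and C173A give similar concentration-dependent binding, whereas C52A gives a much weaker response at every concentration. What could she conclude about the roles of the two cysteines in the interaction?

My first question is whether C52A could bind poorly because it is misfolded. To explain a large loss at every concentration, most of the protein would have to be damaged or its binding surface rearranged. Cysteine to alanine is a small change, Cys52 forms no disulfide needed for folding, and peroxiredoxins generally tolerate substitution there. Gross unfolding or aggregation would also show up during her three purification steps, particularly size exclusion. I think structural damage is an unlikely explanation.

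I also wonder about assembly, since interferometry responds to bound material and Prdx1 moves between dimers and decamers. Could C52A bind equally well but simply be smaller? Losing the peroxidatic thiol prevents the disulfide formation that loosens decamers, so I would not expect this variant to be preferentially dimeric in peroxide. Her size-exclusion traces would reveal a large shift anyway.

Then I ask whether the pattern makes chemical sense. Cys52 reacts with 10 µM peroxide in well under a second, giving a sulfenic acid that can react with either Cys173 or a partner's thiol. C173A keeps that first step, whereas C52A loses it. Some C173A could become hyperoxidised while waiting, but if that had disabled much of it, I would not expect binding like wild type. The reference sensors cover sticking to the fusion partner, and the untagged Prdx1 has no histidine tag to load onto the sensor itself.

I would conclude that the peroxidatic Cys52 is needed for efficient binding to this ASK1 domain under these conditions, while the resolving Cys173 is dispensable. It follows that the Cys52–Cys173 disulfide is not required either. The result fits an interaction driven by Cys52 oxidation, possibly through a mixed disulfide with ASK1, although showing that bond would be a separate experiment.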